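Restoring a sugar at position 289 of the HIV BG505 envelope is meant to identify antibodies aimed at a gap in its sugar coat. The mutation also blocks antibodies to an adjoining site, so the gap is credited with too much. A probe is selective only if what it should spare is actually spared.

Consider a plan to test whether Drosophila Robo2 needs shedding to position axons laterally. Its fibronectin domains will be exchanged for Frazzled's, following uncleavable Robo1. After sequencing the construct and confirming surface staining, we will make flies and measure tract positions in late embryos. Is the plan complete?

One inherited design carries the whole inference, yet functions housed close together are easily lost together. The swap corresponds to the added sugar, cleavage to the gap, and partner binding to the adjoining site. Displaced tracts could therefore overstate the need for shedding.

For Robo2 this is a suspicion, but Robo3 gives it weight. In cultured cells, swapped Robo3 is still cleaved and no longer detectably binds RPTP69d, which normally increases its surface abundance. Simple staining would miss that lost regulation. Map each paralog's cut directly, and make small changes around it. Before making flies, require reduced cleavage, and compare Slit binding, any RPTP69d binding, and surface-to-total ratios with and without RPTP69d against wild type.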